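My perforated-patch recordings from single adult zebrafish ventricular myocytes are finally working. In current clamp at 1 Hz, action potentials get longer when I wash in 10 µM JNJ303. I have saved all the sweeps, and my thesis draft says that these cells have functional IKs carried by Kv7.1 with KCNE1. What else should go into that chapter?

That conclusion needs revising first. Zebrafish Kv7.1/KCNE1 is at least a thousandfold less sensitive to JNJ303 than the human channel, so your drug is probably acting elsewhere. Longer action potentials establish neither IKs nor KCNE1 involvement.

Return to the sweeps and measure the times to 25% and 80% repolarization, averaging around ten beats per condition. IKs inhibition should widen APD80 − APD25 and reduce APD25/APD80. A longer APD25 with an unchanged gap suggests a different target. Hold vehicle-treated cells equally long, because patched cells drift.

Next, suppress IKr with 10 µM E4031 for 30 minutes, wait for stable durations, and add JNJ303 on top. Prolongation through IKs should be larger than it was with IKr intact. Try chromanol 293B in parallel, and verify both drugs by voltage clamping oocytes expressing zebrafish Kv7.1 with and without its KCNE1.

Claim IKs only if these checks agree. Subtle late changes are easy to miss with few fish, so show your uncertainty. Meanwhile, write that the prolongation cannot be assigned to IKs, and avoid even "consistent with IKs."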